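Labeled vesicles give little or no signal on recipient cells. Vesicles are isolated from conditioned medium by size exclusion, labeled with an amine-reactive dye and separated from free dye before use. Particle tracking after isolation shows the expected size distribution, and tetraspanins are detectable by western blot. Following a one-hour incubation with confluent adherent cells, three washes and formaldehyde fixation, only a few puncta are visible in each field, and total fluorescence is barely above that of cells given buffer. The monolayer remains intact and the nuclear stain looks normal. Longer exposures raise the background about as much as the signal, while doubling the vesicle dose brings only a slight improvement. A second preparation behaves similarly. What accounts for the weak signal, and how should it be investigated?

The likeliest cause is that too little fluorescence is reaching the cells, through poor labeling or loss of vesicles during dye removal. Particle tracking and blots after isolation test neither step. Measure particle counts before labeling and after cleanup, and read the final fluorescence against a dye-only sample processed identically. Also image a little of the preparation on polylysine-coated glass, where it should give abundant puncta.

If particles are present but dim, fix the labeling. Tris, glycine and carrier or residual serum protein compete for the dye, and NHS esters hydrolyze in damp stocks. Use fresh dye in anhydrous DMSO, and label concentrated vesicles in amine-free buffer at about pH 8.3, starting at 20 to 100 µM for an hour at room temperature. If the dye is CFSE, it needs esterase activity, which varies between vesicles, so try an Alexa Fluor 647 NHS ester. Far-red emission also avoids much of the cellular autofluorescence.

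If particles have disappeared, fix the recovery. Size exclusion dilutes samples, and dilute vesicles stick to plastic and filters. Start with more concentrated material, use low-binding tubes, and add 0.1% BSA after labeling and counting. Dose by the final count, trying roughly 10^9 to 10^11 particles per mL, since doubling a very low dose tells you little.

If the input is bright and plentiful, uptake is probably low. One hour is short, and confluent monolayers often endocytose less. Use cells at 50 to 70% confluence and compare 1, 4 and 16 hours at 37°C in a small volume of vesicle-depleted medium. Include the dye-only control and a 4°C control at the first time point, with fluorescent transferrin or dextran to confirm that uptake and imaging work.

If few vesicles attach even then, surface heparan sulfate may be hindering them, as it can with fibroblast vesicles on fibroblasts. It helps uptake in other systems, so check yours by comparing binding at 4°C after heparinase I and III or mock treatment of the cells, with exposure set to allow a severalfold rise or fall.

Finally, image one well live and again after fixation to check for signal loss, especially with fluorescein dyes, which also dim in acidic endosomes. If microscopy remains marginal, flow cytometry of trypsinized cells is better at resolving a small shift across the population.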